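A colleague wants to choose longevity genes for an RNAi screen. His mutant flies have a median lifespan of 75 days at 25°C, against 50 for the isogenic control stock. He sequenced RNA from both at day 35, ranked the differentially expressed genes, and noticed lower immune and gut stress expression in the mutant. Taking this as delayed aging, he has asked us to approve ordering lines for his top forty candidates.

The order should wait, because the ranking assumes that the mutation caused the survival difference. Healthy wild types can live 70–90 days, which makes the control the unusual stock. An unnoticed infection, particularly the common Nora virus, could make a normal mutant appear 30–60% longer-lived. His candidates might then describe sick controls, however well matched the genomes are.

His leftover RNA from aged flies is ideal for RT-qPCR. He should test both genotypes for Nora, preferably adding A, C, and sigma viruses, with a positive control and host reference gene. If either is infected, embryos from both need three minutes in 3% bleach and two distilled water rinses of one minute each. This will not clear sigma. Bacteria should return from unused food, never from untested flies' vials. After at least two generations he should retest, keep clean lines apart, and monitor each aged cohort for reinfection.

If the advantage survives three independent cohorts and a rescue test confirms the gene's role, he can rank candidates using clean flies. If it vanishes, the screen loses its premise, although bleaching alone cannot prove which microbe was responsible.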